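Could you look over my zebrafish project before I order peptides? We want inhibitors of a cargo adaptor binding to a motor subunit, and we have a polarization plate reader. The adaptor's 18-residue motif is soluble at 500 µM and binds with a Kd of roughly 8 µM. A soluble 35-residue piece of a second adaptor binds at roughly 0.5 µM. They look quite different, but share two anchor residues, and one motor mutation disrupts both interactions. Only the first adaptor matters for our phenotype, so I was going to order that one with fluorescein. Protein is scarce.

I would label the second adaptor's fragment. The shared anchors and mutation suggest a common site, and the tighter binder needs far less protein. Your motif would need about 8 µM protein for half binding, which also makes inhibitors look weaker. Its solubility without a dye does not guarantee solubility with one, although only testing can settle that.

1. Order the labeled 35-residue fragment with its boundaries unchanged, and order your motif unlabeled.
2. Check that the tracer stays dissolved after centrifugation. Measure its Kd using a motor construct with the site exposed, in plates containing your screening DMSO.
3. Set total protein to Kd × f/(1 − f) + f × L, with bound fraction f near 0.5 and total tracer L. A Kd of 0.5 µM and 0.04 µM tracer require 0.52 µM.
4. Titrate your motif to about 160 µM. Require a sigmoidal fall toward free-tracer polarization, then use it as your positive control. Fit the full competitive equilibrium, because the IC50 overstates the inhibition constant.
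5. Cross-check affinities by calorimetry, and confirm hits by pull-down with the first adaptor. Hits may block both adaptors, and compounds selective for yours may be missed.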